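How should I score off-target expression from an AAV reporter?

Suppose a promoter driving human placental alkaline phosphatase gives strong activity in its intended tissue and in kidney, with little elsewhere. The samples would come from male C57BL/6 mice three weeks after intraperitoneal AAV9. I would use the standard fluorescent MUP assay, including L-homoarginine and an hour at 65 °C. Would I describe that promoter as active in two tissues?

The detail that stands out is that your second tissue is kidney. In these mice, kidney extracts give a high MUP signal even when the animal receives nothing but PBS. Heating and L-homoarginine do not remove it, so you could get exactly that pattern from a perfectly specific promoter. A heat-stable mouse phosphatase might be responsible, or the ordinary kidney enzyme might be incompletely suppressed, but neither explanation is proven.

To claim a second site, you need treated kidney to exceed vehicle kidney, and you need a different kind of measurement to agree.

Start by testing your setup on kidney and liver from about three mice without vector. Load 30 µg protein per well, and include a buffer blank and placental phosphatase standards. Should kidney give slopes as shallow as liver and buffer, it needs no special treatment in your hands.

Next, run vehicle kidneys beside the treated ones in the real experiment. This is the essential comparison, because low readings in other organs tell you nothing about what kidney contributes by itself.

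Before homogenizing, put a piece of each kidney into paraformaldehyde. Develop these pieces with nitroblue tetrazolium and X-Phos, with vehicle kidney as the negative control and a known expressing tissue as the positive. Reporter mRNA can also serve as the independent measurement.

If treated and vehicle kidneys are about equally high and the stain is negative, score the activity as background. A reasonable report omits kidney from the numerical comparison, gives the reason, and presents the staining. Write "no detectable staining", since faint expression could escape it.

If treated kidneys rise above vehicle and the second measurement is positive, report two tissues. Until you have those controls, report activity in the intended tissue, mark kidney unresolved, and make no claim of leakiness.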